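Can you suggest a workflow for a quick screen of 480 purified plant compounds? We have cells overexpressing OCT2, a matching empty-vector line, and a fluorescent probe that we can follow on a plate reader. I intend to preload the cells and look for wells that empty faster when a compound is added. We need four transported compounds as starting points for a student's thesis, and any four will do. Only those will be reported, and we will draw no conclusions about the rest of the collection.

Most people would start with a single-dose counterflow screen and take the strongest releasers, and that is the right choice here.

The approach causes trouble when failure to speed release is taken as proof that a compound is not transported. Some substrates slow efflux instead. Sumatriptan, for instance, roughly doubles dobutamine retention in HEK293 cells overexpressing OCT1, so anyone classifying a whole library should check negatives by direct uptake. You need any four hits and will say nothing about the others, so an overlooked substrate cannot make your answer wrong.

1. Seed the OCT2 cells evenly. Reserve wells on each plate for buffer alone, background, and a known release stimulator if you have one.

2. Load with probe, using 1 µM for 60 minutes as a starting condition, and wash twice with 37 °C buffer.

3. Add the compounds at 10 µM, matching the solvent concentration in the buffer wells.

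4. After two minutes, remove the solution, rinse with ice-cold buffer, and read the fluorescence remaining. Keep the interval the same for every well.

5. Subtract background and divide each reading by the mean of that plate's buffer wells. Rank the compounds from the lowest ratio upward, and shortlist about a dozen that lie clearly below the scatter of the controls.

6. Check that the shortlisted compounds do not quench the probe or detach the cells, since either would imitate release.

7. Retest them in replicate in expressing and empty-vector cells loaded to similar levels. Measure probe in cells and buffer at 0 and 2 minutes, with and without compound. Keep those that speed release in an OCT2-dependent way, which you can read as trans-stimulation.

Wells with ratios near or above one need no follow-up. Give the student the four most reproducible confirmed hits and close the screen.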